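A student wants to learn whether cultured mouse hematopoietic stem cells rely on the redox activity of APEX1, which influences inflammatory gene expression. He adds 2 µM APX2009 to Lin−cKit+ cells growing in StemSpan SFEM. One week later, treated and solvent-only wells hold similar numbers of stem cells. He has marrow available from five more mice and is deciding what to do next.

**Question 1. What is the usual next move, and why can it fail?**

Most people would increase the dose and, if nothing changed, declare the activity unnecessary. Yet albumin-containing SFEM drives differentiation and inflammatory cytokine production, and can hide a reliance on basal interferon signaling even at higher doses. He must first retest in polyvinyl alcohol (PVA) medium, where inflammation is low and he can expect to lose roughly half the yield.

**Question 2. How should he run and analyze that test?**

Each marrow sample should supply solvent and inhibitor wells in both media. The albumin-free medium is F-12 plus 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Cells go onto fibronectin at 100,000/ml in 5% oxygen, with a two-thirds medium change, drug included, every two to three days.

He should establish the minimum effective dose in PVA, corroborate it with E3330 at about 5 µM, and use APEX1 nuclease inhibition as a control that harms both cultures. Lineage staining and assays for CCL5, IL-1β and IFN-β will show whether the backgrounds differ.

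The endpoint is the number of Lin−Sca-1+cKit+CD150+CD48− cells on days 3 and 7, since their proportion can mislead. With R defined as inhibitor count over solvent count, he tests the donor-matched differences, log(R in PVA) − log(R in SFEM), against zero. Negative differences indicate greater sensitivity in PVA.

**Question 3. Would that prove that cytokines compensate?**

No. The media differ in several ingredients, and evidence for compensation is limited. He can supplement both PVA arms with 160 ng/ml IFN-γ, compare each with its unsupplemented counterpart, and seek an inhibitor-specific gain. Additional EPCR+CD34− gating guards against Sca-1 induction. He should also compare interferon-response genes across media and measure unbound drug or target engagement, since albumin could reduce exposure. His conclusions apply to the media tested, and functional claims require transplantation.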